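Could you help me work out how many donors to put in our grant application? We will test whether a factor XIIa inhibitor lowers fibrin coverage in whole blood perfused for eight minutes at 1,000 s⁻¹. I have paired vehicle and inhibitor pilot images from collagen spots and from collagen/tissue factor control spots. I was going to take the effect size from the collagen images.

Reconsider the endpoint first. Collagen alone barely clots this quickly, so it can understate your effect. Immobilised tissue factor can give more fibrin that still partly requires factor XIIa, so plan around collagen/tissue factor as the primary surface.

On each coating, subtract inhibitor coverage from vehicle coverage within donors. Base your paired power calculation on the collagen/tissue factor differences and their standard deviation, allowing for pilot uncertainty.

Findings vary between laboratories, so verify that corn trypsin inhibitor (40 µg/mL at collection) lowers fibrin there. Otherwise, retitrate tissue factor before fixing recruitment.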